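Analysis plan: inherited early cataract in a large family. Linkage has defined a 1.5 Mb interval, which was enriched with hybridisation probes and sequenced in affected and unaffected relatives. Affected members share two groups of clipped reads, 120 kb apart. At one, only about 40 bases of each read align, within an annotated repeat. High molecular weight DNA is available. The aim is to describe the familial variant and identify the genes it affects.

The 40-base alignments within a repeat give little assurance that those reads originated there. Capture can recover fragments extending into sequence absent from the reference, and the aligner may assign them to a similar repeat at a normal locus. The resulting edge would be exact and would cosegregate with cataract. Joining the groups directly could therefore implicate the wrong genes.

We will catalogue all groups and their mate positions, and search aligned and overhanging segments genome-wide. Each locus will then undergo its own long-range PCR and long-read sequencing in affected and unaffected relatives, with primers in reliably mapped flanks and allowance for unexpectedly large products.

Affected relatives are probably heterozygous, and the shorter allele may dominate amplification. We will therefore consider a locus normal only when flanking SNPs show that the disease haplotype was read.

The recovered allele will be polished and incorporated into the reference, and all capture reads remapped. Acceptance requires unclipped reads across its junctions and loss of both original groups in carriers. Residual groups will prompt reassembly or a search for another variant. Only verified junctions will be reported.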